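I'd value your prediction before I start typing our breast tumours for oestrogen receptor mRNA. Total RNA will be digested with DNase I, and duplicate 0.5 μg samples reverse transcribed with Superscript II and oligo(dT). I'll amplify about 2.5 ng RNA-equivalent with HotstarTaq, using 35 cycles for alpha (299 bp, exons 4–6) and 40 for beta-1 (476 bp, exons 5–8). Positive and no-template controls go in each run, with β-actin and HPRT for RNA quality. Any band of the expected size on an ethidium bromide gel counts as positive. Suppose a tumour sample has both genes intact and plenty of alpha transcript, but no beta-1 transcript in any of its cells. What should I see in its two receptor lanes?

Let me start with alpha. Your 2.5 ng of RNA is roughly a hundred to a few hundred cells' worth, so a plentiful transcript should supply ample template for 35 cycles. Oligo(dT) priming has to get through a long 3′ untranslated region to reach exons 4–6, which costs some yield, but with sound RNA and abundant message there should be enough.

For beta-1, there is no matching cDNA to amplify. The gene is still present, though, and with 40 cycles and any band of the right size counting, I'd ask whether leftover genomic DNA could give a false positive. It would have to survive the DNase and then yield a product of about 476 bp. Your primers lie in exons 5 and 8, with three introns between them, so the genomic product would be many kilobases long. It wouldn't amplify under ordinary conditions for this PCR, and would run nowhere near 476 bp if it did. That size requires the spliced sequence.

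Abundant alpha cDNA shouldn't substitute either, since the two receptors differ enough in nucleotide sequence for specific primers to distinguish them, and your no-template control checks for product carried over into the reagents.

So, with the controls behaving, you should see a clear 299 bp band in the alpha lane and no 476 bp band in the beta-1 lane. The tumour will type as alpha-positive and beta-1-negative.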